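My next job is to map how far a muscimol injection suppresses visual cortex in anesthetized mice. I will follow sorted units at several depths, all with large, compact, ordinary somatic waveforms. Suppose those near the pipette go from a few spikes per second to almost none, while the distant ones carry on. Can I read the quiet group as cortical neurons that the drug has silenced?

I would hesitate if I were sorting small units with a slow, widespread second peak. Those may be thalamic axons, which can lose most of their activity under a big cortical dose. That finding varies by lab, and I would have to check it here.

My units all have ordinary somatic waveforms, though, and near-silence is just what muscimol produces in that group. Nothing in this map depends on recognizing an axon. I will treat them as silenced cortical neurons and plot suppression against distance from the pipette.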